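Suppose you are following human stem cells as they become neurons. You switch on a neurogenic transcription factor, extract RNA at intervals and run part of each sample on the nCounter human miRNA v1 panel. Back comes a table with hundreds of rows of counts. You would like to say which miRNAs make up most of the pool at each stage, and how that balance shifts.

Which rows would you validate? Most people pick the biggest counts and the biggest changes, but a false negative appears in neither group. You must also ask what biology predicts. In neurons it predicts miR-124, which this panel can miss even when qPCR puts it above everything else. If you lose three quarters of a pool, every remaining share looks four times too large.

So plan miR-124 qPCR from the start, on the same RNA. Include two or more anchors, which are miRNAs that both platforms quantify well, and confirm that their fold changes agree. If the panel has missed your target, subtract its Cq from an anchor's Cq, raise two to that power, and multiply by the anchor's normalized counts. Average over anchors within each sample, enter the result as qPCR-derived, and recalculate every share.

Report how far the anchors disagree, and treat the percentages as approximate unless you calibrate with synthetic standards. The evidence is narrow, so test other kit versions with known positive RNA before assuming they behave alike.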